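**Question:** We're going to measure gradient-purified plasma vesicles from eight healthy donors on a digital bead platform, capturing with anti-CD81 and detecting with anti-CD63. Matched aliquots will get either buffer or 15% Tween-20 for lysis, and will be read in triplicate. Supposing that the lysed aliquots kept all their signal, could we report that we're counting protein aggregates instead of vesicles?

**Best answer:** Your inference requires the treatment to eliminate everything that the assay could recognise. But ruined material often remains measurable when the method asks for only a small part of it. RNA from spiders stored for years in concentrated ethanol can still be assembled into gene sequences, since overlapping bits will do and dehydration probably protects them.

Your assay asks only for two proteins on one object, and torn membrane qualifies. You could end up reporting real vesicles as aggregates.

So no, you couldn't. Although the data are sparse, Tween-20 at that strength can make plasma vesicles read nearly three times as high, probably because it leaves more objects carrying both markers. Extended sonication alone gets them near background. Give a detergent-free aliquot about 20 minutes with cooling, checking times from 0 to 30 minutes on your own instrument. Read it beside a blank and the same amount of untreated material. Vesicle signal should fall almost to the blank, but sonication can also break up protein aggregates, so a fall alone won't tell you which you are counting.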